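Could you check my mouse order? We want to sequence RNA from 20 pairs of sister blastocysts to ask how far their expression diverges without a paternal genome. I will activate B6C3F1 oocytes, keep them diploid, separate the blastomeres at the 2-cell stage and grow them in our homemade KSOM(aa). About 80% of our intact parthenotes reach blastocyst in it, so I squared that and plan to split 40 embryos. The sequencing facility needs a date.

Hold the order and the booking. Split parthenotes can largely fail in KSOM(aa) even when intact parthenotes and split fertilized embryos develop, so your 80% cannot predict yield. Start with SAGE 1-Step, a commercial single-step human IVF medium, and compare a second medium, using about 25 split parthenotes each from shared activations. After 72 hours, measure the fraction of pairs giving two blastocysts. Divide 20 by its lower confidence bound, then allow for activation, splitting and library losses. The evidence comes from one laboratory, so let your own pilot set the order.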